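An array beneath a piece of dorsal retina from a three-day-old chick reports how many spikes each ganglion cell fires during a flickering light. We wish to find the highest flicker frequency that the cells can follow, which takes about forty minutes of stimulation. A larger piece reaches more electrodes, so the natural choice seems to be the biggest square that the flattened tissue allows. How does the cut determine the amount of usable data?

Usable yield is roughly the number of cells covered multiplied by the chance that the piece stays responsive. A big square raises the first factor but endangers the second. In chick retina, corners and folds can start spreading depression, a depolarising wave that crosses the piece within minutes, so one bad spot can suppress every cell. Therefore, cut about 2–3 mm from tissue that never folded, smaller if needed, round every corner before transfer, and sketch the orientation without notching. The gain from rounding is unmeasured, so verify stability with repeated flashes.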